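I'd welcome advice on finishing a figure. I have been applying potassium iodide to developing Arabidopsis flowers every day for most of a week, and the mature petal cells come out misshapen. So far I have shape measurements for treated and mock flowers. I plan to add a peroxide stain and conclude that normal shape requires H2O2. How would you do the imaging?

Give the figure a superoxide panel too. Days of iodide can push superoxide up while H2O2 falls, which a peroxide stain would miss. Put half your mature petals in CM-H2DCFDA for peroxide and their siblings in dihydroethidium for superoxide. Expect treated petals to glow more with dihydroethidium, so choose that gain on them and hold it constant. Express each background-corrected signal relative to mock. Not every lab sees the rise, so check yours. If it appears, write that the defect could come from less H2O2, more superoxide or both.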